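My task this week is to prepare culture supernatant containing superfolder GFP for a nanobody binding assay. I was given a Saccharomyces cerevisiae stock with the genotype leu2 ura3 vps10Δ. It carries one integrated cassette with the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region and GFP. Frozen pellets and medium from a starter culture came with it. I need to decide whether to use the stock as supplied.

This leader would give me pause in wild-type S. cerevisiae. For superfolder GFP, the main service of the pro region is to rescue posttranslational entry into the ER, which is unnecessary behind cotranslational Ost1. The combination hastens ER export and serves well in Pichia, but in wild-type baker's yeast it yields less than Ost1 alone, with more product carried to the vacuole by Vps10.

My stock is vps10Δ, however. The receptor responsible for that loss is gone, so I have no reason to reclone on that account. I will use the strain and do the normal preparation checks.

First, I will immunoblot matched portions of the saved pellets and medium beside a GFP standard. That will tell me how much is secreted and what volume to grow.

Second, I will check that the secreted band has the mature size. Removal of this leader depends on Kex2, with Ste13 trimming any spacer, and either step can be incomplete. Mass spectrometry can resolve a doubtful band.

Third, if the pellet holds a lot of GFP, I will examine fresh cells. A cytosolic glow would point to failed translocation, and FM 4-64 would let me identify any vacuolar pool. Visible ER would not by itself mean poor secretion.

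Then, provided the amount and size are suitable, I will grow the batch under the same conditions, spin out the cells and collect the medium. A full VPS10 deletion lets carboxypeptidase Y escape, so I will keep the harvest cold and confirm that the GFP stays intact.

Experience with these leaders is uneven across labs, which makes my own blot the deciding evidence. Should the assay later need another antigen, even a different fluorescent protein, I will compare Ost1 alone, the hybrid and the complete α-factor leader for both output and processing.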